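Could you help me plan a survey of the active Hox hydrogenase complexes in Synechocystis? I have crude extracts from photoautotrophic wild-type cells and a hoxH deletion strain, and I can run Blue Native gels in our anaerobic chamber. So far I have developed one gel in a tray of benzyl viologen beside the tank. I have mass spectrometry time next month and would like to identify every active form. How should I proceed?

A band appears where hydrogenase oxidizes H2 and reduces the dye, so your pattern reflects the gas as well as the proteins. Dissolved H2 is about 0.8 mM times its partial pressure in atmospheres. Chamber gas at 3–4% gives your tray only about 30 µM, which can leave even a major complex invisible. Build the survey under pure hydrogen.

1. Run chilled, anoxic duplicate gels with 300 µg of protein per lane, including the deletion strain.
2. Inside the chamber, seal one in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen.
3. Flush it with 100% H2 at a safely vented station, and keep it under that gas.
4. Photograph it unopened until no new bands appear.
5. Stain the other under chamber gas, matching dye and time.
6. Excise every active band absent from the deletion lane for mass spectrometry, noting its apparent mass.

The evidence for this effect is qualitative and comes from one enzyme, so let your duplicate show how much the gas matters in your extracts.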